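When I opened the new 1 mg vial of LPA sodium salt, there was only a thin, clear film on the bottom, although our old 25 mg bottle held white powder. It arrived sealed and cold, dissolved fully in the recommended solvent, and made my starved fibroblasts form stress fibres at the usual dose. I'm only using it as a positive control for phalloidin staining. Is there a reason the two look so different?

Yes, it comes down to the amount and how the vials are filled, and nothing is wrong with yours. A milligram is awkward to weigh, so suppliers usually dispense it as a solution and evaporate the solvent, leaving a thin, transparent film. Larger amounts are often packed as powder, which looks white because its many small particles scatter light.

Your material dissolved fully and produced stress fibres at the usual dose, which is all you need from a phalloidin positive control. Carry on using it, and calculate the stock concentration from the labelled 1 mg.

Keep the stock in small, tightly closed aliquots at -20 °C. With future vials, add the solvent directly and rinse it around the walls, since some of the film can be invisible.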